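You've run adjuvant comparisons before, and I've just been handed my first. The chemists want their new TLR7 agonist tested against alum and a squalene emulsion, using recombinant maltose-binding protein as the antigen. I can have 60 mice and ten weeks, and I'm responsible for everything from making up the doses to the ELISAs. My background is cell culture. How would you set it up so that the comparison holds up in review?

I'd run six groups of ten, with a low antigen dose so that the adjuvants have room to differ.

1. Use antigen alone, alum, squalene emulsion, low-dose agonist, high-dose agonist, and agonist plus alum, all with antigen. If the chemists want to claim superiority over existing TLR7 agonists, replace the last group with a benchmark such as R848.

2. Use C57BL/6 mice aged six to eight weeks, five of each sex per group. Randomize, spread treatments across cages and code the samples. Ten per group typically detects about threefold differences.

3. Give 2 µg of antigen from one lot, ideally with under 0.1 EU of endotoxin per dose. Test this first, because contamination from E. coli can mask adjuvant effects.

4. For each 50 µL dose, use 50 to 100 µg of aluminum, emulsion at half the volume, or agonist at roughly 5 and 25 µg, adjusted for potency and tolerability. Match any solvent across groups. Adsorb to aluminum hydroxide for an hour in Tris-buffered saline and check the supernatant for unbound protein. Keep the final NaCl near 140 mM, allowing for dilution by the gel stock. Low salt can weaken alum's effect despite nearly complete binding, which would flatter the agonist. This may vary by antigen, so confirm that your alum group beats antigen alone.

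5. Get ethical approval and injection and bleeding training beforehand. Acclimatize for a week, then inject intramuscularly on days 0 and 21, giving 25 µL per leg. Bleed before priming and on days 20 and 35, finishing on day 49 to leave two weeks for assays. Record weights and injection site reactions for three days after each dose.

6. Measure total IgG, IgG1 and IgG2c (IgG2a if you use BALB/c). Coat at 1 to 2 µg/mL and run threefold dilutions from 1:100, with a pooled positive on every plate. Practice early with a commercial anti-MBP antibody.

7. Specify day 35 IgG as the primary endpoint in advance. Analyze log titers by ANOVA with corrected, planned comparisons, reporting every mouse, geometric means and confidence intervals.

Warn the chemists that soluble TLR7 agonists often leave the injection site quickly and disappoint alone, so the combination group and IgG2c may show their compound's value best.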